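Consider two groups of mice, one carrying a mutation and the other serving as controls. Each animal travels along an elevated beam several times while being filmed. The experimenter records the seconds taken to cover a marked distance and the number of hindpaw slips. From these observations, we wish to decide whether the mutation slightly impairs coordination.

Let a fraction p of completed crossings be walks averaging W seconds, and the remainder be crawls averaging C. Mean time is pW + (1 − p)C. When C approaches W, p cancels, so walking can collapse without changing time. Failures never enter this mean.

We must therefore classify every attempt as walk, crawl or fail first, then compare each mouse's walks/attempts alongside times and slips. Because p depends on difficulty, use several diameters, as only intermediate ones or the narrowest may discriminate. Laboratories report mixed results, so measure C and W on the same beam yourself.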